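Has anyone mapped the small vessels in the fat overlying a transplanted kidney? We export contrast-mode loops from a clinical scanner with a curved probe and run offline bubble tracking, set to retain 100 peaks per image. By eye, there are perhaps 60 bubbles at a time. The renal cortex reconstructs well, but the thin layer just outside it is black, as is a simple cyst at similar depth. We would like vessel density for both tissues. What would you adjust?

Most people would inject more contrast or record for longer. Neither is likely to help if faint bubbles are being recorded and then thrown away. Your 100 slots go to the brightest peaks, whether bubbles or clutter, so the cortex can look perfect while its dim neighbor gets nothing.

Check whether images regularly reach 100. If none does, the limit is innocent. Otherwise, disable it and repeat the analysis with identical settings. Branching vessels in the fat, clearly exceeding the scatter inside the cyst, show that the analysis erased the layer. Support for this is qualitative and comes from other equipment, so your own comparison matters.

Expect many spurious points too, which make that image unfit for density estimates. Go back to the loops, correct motion, remove residual tissue signal, and subtract the standard deviation of cyst intensity from all pixels, assuming its noise is representative. Then localize without a restrictive ceiling and reject brief tracks, choosing a duration suited to your frame rate. The cyst should be almost blank before you measure either tissue.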